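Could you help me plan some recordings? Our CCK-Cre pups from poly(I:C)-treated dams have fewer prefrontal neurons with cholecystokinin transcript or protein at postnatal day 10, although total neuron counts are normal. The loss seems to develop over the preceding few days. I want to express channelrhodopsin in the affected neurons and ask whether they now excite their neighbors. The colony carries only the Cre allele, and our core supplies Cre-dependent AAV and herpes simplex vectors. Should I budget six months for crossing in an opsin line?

Stain treated pups for Cre protein before you start breeding, because the herpes vector may already reach these neurons. Recombination needs only enough Cre, which can remain after cholecystokinin transcript and protein become undetectable.

At the intended injection age, pair Cre staining with marker protein in some sections and marker transcript in others. For each treated and control pup, divide Cre-positive, marker-negative cells by all Cre-positive cells. A higher fraction after treatment, with stable Cre counts, indicates that your targets are accessible.

If so, inject at that age and record about three days later, once you have confirmed light responses. AAV usually needs weeks to peak. Inject Cre-negative littermates to check leak.

Both affected and marker-positive neurons will carry the opsin, so stimulate cells individually, fill them, and stain afterward for cholecystokinin, GABA and VGLUT1. Keep the marker-negative cells, since rejecting them as leak would remove the very connections you want.

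Evidence for retention is limited, and its duration is unknown. If Cre has gone, inject earlier or make the cross.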